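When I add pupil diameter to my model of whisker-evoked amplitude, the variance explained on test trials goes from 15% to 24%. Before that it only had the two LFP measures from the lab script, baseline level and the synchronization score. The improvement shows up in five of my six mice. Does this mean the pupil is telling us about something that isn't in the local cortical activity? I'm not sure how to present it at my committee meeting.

Not necessarily. It shows that pupil adds information beyond those two LFP measures, which are a thin summary of local activity. Most likely pupil tracks arousal, which also appears in LFP features the script discards. The usual synchronization score, 1 to 5 Hz over 1 to 50 Hz power, suits anesthesia, but waking states differ up to about 20 Hz. Pupil could also be standing in for whisking or slow drift.

Before the meeting, I'd do three things:

1. Check the script's numerator band and tune it per recording, cross-validating upper limits from 5 to at least 40 Hz within the training trials. That alone might match your pupil gain. Also build a richer LFP model, using ridge regression on log power in five or six bands up to 100 Hz plus the last 100 to 200 ms of voltage, then add pupil to each. If the gain disappears, the information was in the LFP all along. If it survives, pupil adds something beyond those features, though it could still be present in local spiking.
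2. Add prestimulus whisking and running, if recorded, to see whether movement accounts for the gain.
3. Test on contiguous blocks of trials, include trial number, and compare against pupil traces shifted by several minutes, since shared drift can flatter randomly chosen test trials.

Show one plot with a line per mouse joining its scores with and without pupil, including the exception, whose pupil tracking and range are worth a look. State the band used. You could say, "Adding pupil raised held-out variance explained from 15% to 24%, with gains in five of six mice. Next I'm testing whether a fuller description of the LFP captures the same information."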